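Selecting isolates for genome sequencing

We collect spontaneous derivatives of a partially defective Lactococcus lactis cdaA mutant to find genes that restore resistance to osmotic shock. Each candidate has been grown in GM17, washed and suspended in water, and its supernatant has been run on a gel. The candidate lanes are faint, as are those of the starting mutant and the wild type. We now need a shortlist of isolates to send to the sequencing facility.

The starting mutant also stayed intact, so these gels cannot identify restored resistance. Growth in GM17 can conceal its fragility, and a shortlist drawn now could be full of uncorrected isolates.

1. Use GM17 only for stocks and starters, where protection is useful.
2. Dilute candidates and both reference strains 1:100 into unsalted GY (13.3 g glucose, 13.3 g yeast extract and 10 mL of 0.1 M K2HPO4 per liter). This final growth medium is what exposes the defect.
3. Grow the starting mutant separately in GY with 0.05-0.2 M NaCl to check rescue. Keep salt out of candidate cultures, because it can imitate suppression despite washing.
4. Harvest at OD600 0.5 and repeat the water test with equal loading, so that lanes are comparable.
5. Require clearly stronger bands from the starting mutant than from the wild type. The medium effect is thinly documented, so if this control fails, inspect the washes and try another broth.
6. Sequence candidates that repeatedly resemble the wild type on gels passing that check, since only there does a faint lane indicate recovery.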